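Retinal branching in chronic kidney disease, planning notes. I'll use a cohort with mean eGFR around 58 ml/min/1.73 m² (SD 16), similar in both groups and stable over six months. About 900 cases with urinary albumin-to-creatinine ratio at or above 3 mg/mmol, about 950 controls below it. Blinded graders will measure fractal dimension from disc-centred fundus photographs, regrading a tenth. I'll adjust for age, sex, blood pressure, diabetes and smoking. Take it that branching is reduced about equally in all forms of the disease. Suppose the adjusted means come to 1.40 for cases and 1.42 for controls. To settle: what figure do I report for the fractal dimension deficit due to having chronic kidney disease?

Your subtraction gives 0.02, but suppose that proved to be the wrong deficit despite good blinding, regrading and adjustment. The step none of those checks examines is who counts as a control. Chronic kidney disease is defined by persistent albuminuria or by an eGFR below 60 for at least three months, and you have screened controls on albumin alone.

A few misclassified controls would hardly matter, but yours have a mean eGFR of about 58 with an SD of 16. Assuming a roughly normal distribution, about 55% fall below 60, and six months of stability makes that chronic. Around 520 of your 950 controls therefore have the disease. Having similar eGFR in both groups looks reassuring, but it is exactly what puts the disease on both sides of the comparison.

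Since you take branching to be equally reduced in all forms, those controls should average about 1.40, like your cases. Only the remaining 45% contribute any contrast, so the observed 0.02 is about 0.45 of the true deficit. That implies a deficit of roughly 0.044 and a disease-free mean near 1.444.

Don't report 0.02 as the deficit due to chronic kidney disease. Your best estimate is roughly 0.04 to 0.045, a little over twice as large. For the figure you publish, redefine controls as having both a ratio below 3 mg/mmol and an eGFR of at least 60, which should leave about 430 people. Rerun the adjusted model against everyone meeting either disease criterion, and report that difference with its interval as an adjusted association.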